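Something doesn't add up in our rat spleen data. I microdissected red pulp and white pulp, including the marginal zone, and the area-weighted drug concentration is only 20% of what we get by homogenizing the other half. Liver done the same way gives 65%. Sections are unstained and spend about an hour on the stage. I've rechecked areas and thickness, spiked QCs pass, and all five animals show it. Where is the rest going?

It's most likely being lost in the section workflow, where recovery can differ severalfold between tissues. QCs spiked at extraction would miss that. I'd check first for degradation during that hour on the stage. Unfixed tissue retains enzyme activity while damp, and spleen's abundant heme and iron can promote oxidation, which would fit a smaller loss in liver.

Next is incomplete extraction from dried tissue, followed by pieces missing the cap or laser damage, which hits narrow spleen cuts harder than broad liver ones. Uncollected capsule and trabeculae are unlikely to hold 80% of the drug.

To separate these, extract serial whole sections straight from the cryostat, immediately after drying on the membrane, after an hour on the stage, and after laser cutting into your usual shapes. Re-extract the residues and compare everything with homogenate.

If the hour causes the drop, dry sections rapidly, store them cold and desiccated, and cut one slide at a time within 10 to 15 minutes in dim light, collecting into solvent. Finding oxidation or hydrolysis products would confirm it. If re-extraction recovers drug, wet the pieces first and sonicate in acidified solvent. If cutting causes the loss, inspect the caps, control static and cut larger shapes.

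If even fresh sections read low, check the homogenate dilution factor and whether a metabolite reverts to parent during homogenization.

If the homogenates hold up and the gap persists, divide each organ's values by its own recovery (currently 0.20 and 0.65), carry the uncertainty forward and report them as scaled. Hold off reporting the red to white pulp ratio, since losses may differ between them and one spleen factor cannot correct that.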